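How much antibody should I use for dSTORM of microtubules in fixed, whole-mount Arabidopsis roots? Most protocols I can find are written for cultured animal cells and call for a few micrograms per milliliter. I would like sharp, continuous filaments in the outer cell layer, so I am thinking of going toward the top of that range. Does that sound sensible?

Go much lower. Start with 1.0 µg/mL primary and about 0.04 µg/mL fluorescent secondary. In these roots, surplus secondary raises the background and makes localization less precise. Going by hands-on experience, rather than a controlled comparison, animal-cell doses of 1-10 µg/mL can give you no distinct filaments.

Not every lab gets the same result, so stain a few matched roots at your planned concentration on the first run. Expect the dilute ones to be sharper, and keep the condition that localizes best while still showing continuous microtubules.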